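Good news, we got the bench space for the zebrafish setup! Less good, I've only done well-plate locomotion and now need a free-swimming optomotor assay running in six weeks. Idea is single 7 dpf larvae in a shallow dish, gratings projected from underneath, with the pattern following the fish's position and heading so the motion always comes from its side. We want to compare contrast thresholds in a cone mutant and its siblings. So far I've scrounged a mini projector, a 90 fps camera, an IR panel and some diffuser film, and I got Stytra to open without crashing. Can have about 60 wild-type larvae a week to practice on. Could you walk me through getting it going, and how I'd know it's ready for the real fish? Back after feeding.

Build around Stytra's freely swimming tracking, adding feedback last.

1. Weeks 1 and 2: Put diffuser under the dish, project and light from below, and film through an IR-pass filter (remove any IR-cut filter). Register projector to camera and linearize brightness with a photometer.
2. Week 3: In 5 mm of medium at 28°C, confirm larvae follow gratings of roughly 10 mm period at 10 mm/s.
3. Week 4: Lock gratings to heading, aiming for under 50 ms lag. If unreliable, use fixed gratings.
4. Weeks 5 and 6: Randomize direction and six contrasts, including zero, with ten 10-second trials each. Score correct turns away from walls.

You're ready when zero contrast gives chance, full contrast roughly 80% correct, and three clutches give similar thresholds. Test in daytime and genotype afterward.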